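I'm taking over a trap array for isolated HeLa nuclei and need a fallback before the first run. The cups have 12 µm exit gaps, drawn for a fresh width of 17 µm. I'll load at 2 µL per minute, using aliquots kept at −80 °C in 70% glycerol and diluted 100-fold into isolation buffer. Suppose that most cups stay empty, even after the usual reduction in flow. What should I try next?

The drawing describes the material at one stage of its life, and I'll be loading it at another. Between them lies a treatment that I'm assuming is fully reversible. But putting something back in its old surroundings doesn't guarantee that it resumes its old shape.

For nuclei stored like this, the known change is shrinkage that outlasts dilution, roughly a quarter in width and a third in height. Its cause is unknown, and the figures rest on one human line. Taking them provisionally, 17 × 0.74 gives 12.6 µm, barely more than the gap. With individuals varying by a few micrometres, many would slide through. I could waste weeks adjusting the pump.

So my next move would be to measure. I'll split a preparation and image at least 20 fresh and 20 thawed nuclei in running buffer on the device surface, taking widths optically and heights from calibrated stacks. I'll repeat at my real loading delay, and look at suspended nuclei too, since they may be rounder. If the thawed ones are smaller, I'll redraw the cups around their distribution, with exit gaps well below its small end.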